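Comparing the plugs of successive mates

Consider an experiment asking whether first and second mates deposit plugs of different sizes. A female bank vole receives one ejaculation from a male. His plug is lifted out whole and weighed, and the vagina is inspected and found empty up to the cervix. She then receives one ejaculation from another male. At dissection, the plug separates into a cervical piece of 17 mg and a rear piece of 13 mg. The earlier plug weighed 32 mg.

Before assigning masses, establish what was in the tract when the second male ejaculated. If an earlier plug was still present, new material could have fused with it. The cervical piece might then belong to both males, however cleanly it parted from the rear piece. Individual masses would have to be recorded as missing, and plug size estimated from separate single matings.

Here the first plug was removed whole and the tract was empty before the next mating. There was no earlier plug to fuse with, so ordinary weighing answers the question. The first male is credited with the 32 mg collected after his mating. The second is credited with everything recovered after his, which is 17 + 13 = 30 mg. The break has no bearing on ownership, and this female stays in the dataset.

Calculate the second mass minus the first for every female, here −2 mg, and estimate the mean difference with its confidence interval. As usual, males should be allocated to mating order at random, and plugs weighed promptly so that drying does not distort the comparison.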